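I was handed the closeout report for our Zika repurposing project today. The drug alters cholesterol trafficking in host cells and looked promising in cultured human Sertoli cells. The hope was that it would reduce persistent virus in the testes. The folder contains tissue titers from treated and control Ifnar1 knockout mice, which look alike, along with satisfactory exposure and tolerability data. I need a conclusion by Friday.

Writing "ineffective in vivo" now could blame the drug for something missing from the mouse. These animals have no type I interferon receptor. Cholesterol trafficking sounds like a separate matter, but knowing the target does not tell me what else the antiviral effect requires.

I need bone marrow macrophages from this knockout and from wild-type mice of the same background. I will infect them side by side, apply vehicle or a concentration that spares viability, and measure viral RNA and infectious virus. Zika may grow poorly in the wild-type cells, so I must verify that there is room to see a drop. Raw titers would confuse permissiveness with drug response. I will therefore compute log10(vehicle titer / treated titer) per genotype and test the genotype-by-treatment interaction.

If both genotypes respond, closing is reasonable. If neither does, I will suspect a cell-specific effect. If only wild-type cells respond, I will write "unresolved" and request further work in interferon-competent systems. The precedent for this worry is slim, and it gives me no grounds to promote the drug.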